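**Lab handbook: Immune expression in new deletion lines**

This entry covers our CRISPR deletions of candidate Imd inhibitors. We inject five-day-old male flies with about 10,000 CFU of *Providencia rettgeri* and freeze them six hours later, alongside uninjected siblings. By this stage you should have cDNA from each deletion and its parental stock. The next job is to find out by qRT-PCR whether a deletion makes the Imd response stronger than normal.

1. Score *Attacin D* (*AttD*) as 2^(−ΔΔCt) against infected parental flies. It reveals lost inhibitors that Diptericins can miss entirely under these conditions.
2. Never dismiss a line because *Defensin* is normal. Toll also drives it here, which can conceal repressors of Relish-only transcription.
3. Run a *pirk* mutant and confirm that *AttD* exceeds infected wild type, because results differ between labs.
4. When changing the challenge, choose transcripts induced in *spätzle* mutants but not *Relish* mutants, because pathway dependence shifts with the stimulus.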